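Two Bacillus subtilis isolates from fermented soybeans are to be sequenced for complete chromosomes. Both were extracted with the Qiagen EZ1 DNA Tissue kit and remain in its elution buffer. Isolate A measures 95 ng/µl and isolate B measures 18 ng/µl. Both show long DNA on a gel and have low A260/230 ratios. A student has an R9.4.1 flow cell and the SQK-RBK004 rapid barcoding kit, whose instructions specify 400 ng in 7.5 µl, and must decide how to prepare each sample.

**1. How much of A belongs in the reaction?**

Use 2 µl, topped up with 5.5 µl of nuclease-free water. Reaching 400 ng would take 4.2 µl, but EZ1 buffer reportedly hinders the preparation beyond 2 µl, perhaps through sodium azide. The resulting 190 ng exceeds the roughly 125 ng that can suffice for closure.

**2. Does either extract need cleaning?**

Only B does, because 2 µl holds just 36 ng. Filling the reaction with 7.5 µl would supply 135 ng, but with almost four times the buffer allowance. Bind the extract to 1× AMPure beads, mix by flicking, wash, and elute in about 20 µl of water. Requantify, then use 400 divided by the new concentration, up to 7.5 µl. The low ratios alone justify nothing, since EZ1 buffer itself depresses A260/230.

**3. If A gives few reads, should the student add more?**

No, carryover should be suspected first. The 2 µl threshold rests on thin evidence, so the student should barcode several volumes separately and compare them with a bead-cleaned control.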